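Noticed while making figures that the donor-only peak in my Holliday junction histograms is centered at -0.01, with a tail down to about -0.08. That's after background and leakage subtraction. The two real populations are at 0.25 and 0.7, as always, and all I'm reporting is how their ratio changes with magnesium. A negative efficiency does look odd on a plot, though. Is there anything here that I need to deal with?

No, this is fine. Donor-only molecules have essentially no acceptor signal after correction, so noise scatters their calculated efficiencies on both sides of zero. A center at -0.01 suggests at most a slight oversubtraction of leakage or background, far too small to matter for the ratio of populations at 0.25 and 0.7.

For the figure:

- Start the axis at about -0.2 and keep the negative values, since clipping them creates a false spike at zero.
- Label the peak as donor-only and leave it out of the ratio. If it overlaps the 0.25 peak, fit it as its own component.
- Use the same corrections and bins at every magnesium concentration.

A legend line such as "Negative values reflect noise after background and leakage correction" will satisfy anyone who wonders.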